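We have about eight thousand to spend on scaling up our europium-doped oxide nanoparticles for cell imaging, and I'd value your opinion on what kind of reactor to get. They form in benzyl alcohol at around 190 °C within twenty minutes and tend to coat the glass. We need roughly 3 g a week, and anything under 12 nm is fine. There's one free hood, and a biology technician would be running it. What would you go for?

I'd buy a 1 L batch reactor, because it's simple to run, a product that coats glass is likely to block a single-phase flow coil, and 3 g needs only one or two batches.

1. Get a wide-neck glass vessel and a spare, an overhead PTFE stirrer, a condenser and a nitrogen inlet.
2. Add a programmable mantle with an internal probe and independent overtemperature cutoff, so the technician runs one fixed recipe.
3. Spend the remainder on a large-bottle centrifuge if you lack one.

Try 100 mL before 500 mL, checking size and emission, since heating will be slower. At 0.1 M metal, 500 mL should give several grams. Clean off the coating between runs.

If the larger batch exceeds 12 nm, use parallel 100 mL flasks. Or, if your precursors tolerate water, co-feed it through a shielded, open-ended PTFE coil and let it boil, since steam may push the droplets along and prevent clogging. Recheck size and emission, as crystals may grow larger. If your recipe needs sealing, choose PTFE-lined autoclaves.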